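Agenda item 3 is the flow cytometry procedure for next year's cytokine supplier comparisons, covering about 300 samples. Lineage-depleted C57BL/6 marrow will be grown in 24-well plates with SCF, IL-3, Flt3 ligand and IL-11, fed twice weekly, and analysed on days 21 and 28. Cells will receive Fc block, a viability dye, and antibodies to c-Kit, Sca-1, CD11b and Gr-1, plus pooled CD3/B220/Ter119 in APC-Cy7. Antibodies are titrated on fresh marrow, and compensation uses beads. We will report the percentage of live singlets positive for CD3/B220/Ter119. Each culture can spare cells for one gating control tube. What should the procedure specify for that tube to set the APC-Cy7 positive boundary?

The instrument records APC-Cy7 channel brightness, and the report interprets it as CD3, B220 or Ter119 expression. Between those lie spillover, autofluorescence and antibody retention unrelated to antigen. The single control should reproduce as many of these as possible in the cells actually being measured.

After three to four weeks in SCF and IL-3, the cultures are likely to be dominated by mast cells and other myeloid cells, including macrophages. The conditions offer little support for T cells, B cells or mature erythroid cells. True positives should therefore be scarce, and modest background in an abundant population could supply most of the reported percentage. Since cytokine lots may change that composition, the error could masquerade as a supplier effect.

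Unstained cells capture autofluorescence but omit spread from the other dyes. A fluorescence-minus-one tube captures both and would ordinarily suffice. However, it contains no APC-Cy7 conjugate, so it cannot show cells retaining that reagent nonspecifically. Cultured myeloid cells can be sticky, and cyanine tandems can bind macrophages in ways that ordinary CD16/32 block does not fully prevent. Three pooled antibodies increase the exposure. Neither titration on fresh marrow nor bead compensation tests this behaviour.

Filling the empty channel with matched irrelevant conjugates retains the information about spread and autofluorescence while adding an estimate of binding. Isotypes are imperfect because dye loading and stickiness differ between reagents, but that mismatch is probably smaller than the error from omitting binding altogether. Dead cells and aggregates are already excluded.

Specify each culture's own cells with Fc block, viability dye and the full panel, replacing CD3/B220/Ter119 with APC-Cy7 isotype controls matched to each antibody's species, subclass and concentration, from the same manufacturer. Set the boundary at that tube's 99.9th percentile of live singlets. Nonspecific binding remains an unproven risk here, but confidence is fairly high that this gives the more reliable boundary.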